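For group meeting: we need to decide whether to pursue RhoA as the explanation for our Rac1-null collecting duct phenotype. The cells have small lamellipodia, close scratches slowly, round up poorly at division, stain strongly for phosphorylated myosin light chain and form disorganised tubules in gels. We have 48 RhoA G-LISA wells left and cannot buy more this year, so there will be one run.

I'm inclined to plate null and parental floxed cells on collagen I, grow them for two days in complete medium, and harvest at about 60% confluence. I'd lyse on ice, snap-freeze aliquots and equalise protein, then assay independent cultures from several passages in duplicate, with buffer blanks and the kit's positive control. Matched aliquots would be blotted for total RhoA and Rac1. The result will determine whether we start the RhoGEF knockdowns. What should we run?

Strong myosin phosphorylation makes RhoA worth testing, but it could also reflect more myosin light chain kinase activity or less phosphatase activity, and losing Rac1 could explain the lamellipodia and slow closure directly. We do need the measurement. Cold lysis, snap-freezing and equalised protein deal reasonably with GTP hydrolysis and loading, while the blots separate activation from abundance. Will the cells we harvest be in the state where the defect arises, though? One of our phenotypes appears at division, and only a minority of a growing culture is about to divide. A rise restricted to those cells could disappear in the average, which argues for comparing matched cell-cycle stages.

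That logic cannot tell us which stage differs. It has been found experimentally in Rac1-null collecting duct cells that excess RhoA activity tends to appear in G2, while asynchronous and early S cultures look normal. The evidence is thin and relies on drug arrest, but a G2 sample beside an untreated one will test it in our lines.

We'll run both genotypes with vehicle or about 9 µM RO-3306 for 16–20 hours, lysing directly from the block. Five passages in duplicate take 40 wells, leaving eight for blanks and kit controls. Before opening the plate, we'll confirm similar G2 enrichment by DNA content. A reproducible G2 increase justifies the knockdowns even if the asynchronous cultures match.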